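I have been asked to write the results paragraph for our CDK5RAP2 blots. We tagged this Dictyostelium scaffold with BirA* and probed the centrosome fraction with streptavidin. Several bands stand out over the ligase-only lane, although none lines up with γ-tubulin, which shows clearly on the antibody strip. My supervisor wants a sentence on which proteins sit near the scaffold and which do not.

Before I call anything distant, I need to know whether it takes up biotin readily, because that can matter more than closeness. In this organism γ-tubulin barely does, even with the ligase attached to it. For now I can only write "present but not detectably labeled."

I will ask for the reverse experiment, with BirA* on γ-tubulin. Strong, specific labeling of CDK5RAP2 would support proximity. If tagged and native γ-tubulin stay faint in that same lane, poor biotin acceptance probably explains our gap. If neither direction works, I must leave the question open.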